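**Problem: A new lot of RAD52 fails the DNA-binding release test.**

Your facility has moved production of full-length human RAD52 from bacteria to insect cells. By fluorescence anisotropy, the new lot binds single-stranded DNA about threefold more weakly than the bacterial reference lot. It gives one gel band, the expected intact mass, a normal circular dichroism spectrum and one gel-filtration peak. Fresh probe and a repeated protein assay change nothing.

**Possible cause:** The lots may contain different proportions of open and closed rings, which your quality checks would miss. Either host can yield both. Closed rings can bind ssDNA roughly tenfold more weakly and lack stimulation by RPA. C-terminal deletions can enrich them, so treat truncated products with the same care. Laboratories differ, and some preparations contain only closed rings, so test both lots.

**Remedy:**

1. Run each lot on Resource S in 25 mM HEPES pH 7.0 with reductant, from 0.2 to 0.6 M NaCl. Open rings elute first.
2. Identify the peaks by electron microscopy class averages.
3. If both forms appear, fit two Gaussians and record the open peak's share of the total area.
4. Separate them by holding the salt at the first peak for five column volumes before resuming. Gel-filter each pool separately.
5. Repeat the release test on matching forms, preferably open, at equal ring concentrations. Count ten subunits per open ring and eleven per closed ring.

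If the gap vanishes, ring composition is the likely explanation. If it remains, investigate other differences between the lots.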